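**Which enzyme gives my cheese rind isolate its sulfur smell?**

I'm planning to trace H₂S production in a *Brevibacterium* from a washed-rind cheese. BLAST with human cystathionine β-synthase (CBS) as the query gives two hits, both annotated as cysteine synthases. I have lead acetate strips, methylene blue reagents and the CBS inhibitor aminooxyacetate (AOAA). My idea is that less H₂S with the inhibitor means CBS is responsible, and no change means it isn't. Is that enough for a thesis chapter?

**Best answer**

Your scheme needs a third outcome, because H₂S could go up. In *Shewanella oneidensis* MR-1, whose CBS homologs carry the same annotation as yours, 50 μM AOAA raises H₂S release in aerobic LB cultures at 30°C. Deleting the cysteine synthase gene *cysK* raises it too, and restoring the gene reverses that rise. The AOAA effect isn't established for your organism, so be ready for either direction.

Cysteine synthases resemble CBS in sequence, but they normally consume sulfide, joining it to O-acetylserine to make cysteine. They share the cofactor pyridoxal phosphate with CBS, and AOAA inhibits many enzymes that use it. The likely explanation in *Shewanella* is that AOAA blocks consumption by CysK while other enzymes go on releasing sulfide. Your assay sees only the balance.

Here is how I would proceed.

1. Grow the isolate side by side in your usual medium with and without AOAA, starting at 50 μM.
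2. Measure H₂S with the strips or the methylene blue assay. Keep the signal below saturation, since a fully black control strip would hide an increase.
3. Express H₂S per unit of cell density, so that a growth difference doesn't pass for a change in sulfur metabolism.
4. Repeat with fresh cultures. If a rise comes back, treat it as real.
5. To interpret a rise, try deleting suspected consumers, beginning with *cysK*, and restore the gene in the mutant. Measure both strains alongside the wild type. If H₂S climbs with the deletion and falls back with complementation, the gene limits net release, although that doesn't identify AOAA's target.

Even a fall with AOAA would not single out CBS, given how many enzymes the compound inhibits. Write up the inhibitor result as a change in net H₂S release, and base the chapter's claims about individual genes on the mutants.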